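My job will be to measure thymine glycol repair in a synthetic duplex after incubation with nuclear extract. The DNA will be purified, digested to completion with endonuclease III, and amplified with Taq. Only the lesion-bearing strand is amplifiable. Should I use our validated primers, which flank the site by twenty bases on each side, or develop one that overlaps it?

This resembles those assays that trust a damaged base to stop a polymerase. Such stops can leak, and with thymine glycol, read-through makes unrepaired DNA look about 6% repaired. That is the reason for ending a primer one nucleotide past the lesion, which with non-proofreading Taq gives five to six cycles of discrimination.

But read-through needs a continuous strand. Endonuclease III removes thymine glycol and cuts the backbone there, so after complete digestion every unrepaired strand is in two pieces, broken between my primer sites. Taq simply runs off the end. Fully repaired strands have a normal thymine, survive the digest and amplify.

The cut already separates the two populations, and there is no lesion left for a primer to cover. I'll use the validated flanking pair and analyse as usual.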